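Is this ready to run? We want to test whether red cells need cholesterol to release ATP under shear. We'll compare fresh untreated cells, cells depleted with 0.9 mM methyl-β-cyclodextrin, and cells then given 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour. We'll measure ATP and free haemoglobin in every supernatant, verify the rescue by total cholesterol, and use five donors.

Most people would worry about ATP from burst cells, but your haemoglobin readings will let you account for that.

I'm more concerned that the rescue is judged by what the cells contain. A sample can have the right credentials and lack something else that performance requires, so such checks pass too much. Stem cell labs see this when progenitors bearing both pancreatic markers go on to make few insulin-producing cells. Your credential is total cholesterol, and if release stayed abnormal you might wrongly declare it cholesterol-independent.

This add-back restores content without restoring the cholesterol-enriched rim domains or filterability. I can't say whether ATP release follows suit, so add live imaging before you start. Label each group with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash gently and count rim and central domains by confocal microscopy. Treat the rescue as complete only if their number and distribution also match untreated cells.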